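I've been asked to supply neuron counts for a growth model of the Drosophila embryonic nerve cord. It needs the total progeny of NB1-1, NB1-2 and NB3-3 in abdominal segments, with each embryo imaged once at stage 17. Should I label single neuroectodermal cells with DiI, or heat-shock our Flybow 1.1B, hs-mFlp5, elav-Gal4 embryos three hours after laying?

Bleaching hardly separates the options, since each embryo is imaged only once.

What matters is that I'm counting descendants of a marked cell. An inherited mark omits everything born before it takes hold, and that moment needn't be when I apply the trigger.

DiI goes onto the precursor before it produces any neurons. Flybow appears to recombine only once a neuroblast delaminates, often after its first division. I could lose aCC and pCC from NB1-1 and the TB neuron from NB1-2, and I'd seldom recover the late-delaminating NB3-3. The model would be fed totals that were too low.

So I'll take the counts from DiI. If we want Flybow pictures alongside them, I'll make one-hour collections at 25°C and shock separate cohorts, starting with 28 minutes at 37°C. Stages 5–8 will serve for NB1-1 and NB1-2, and stage 11 for NB3-3. I'll compare those clones with the dye-labeled ones and record which first-born cells they lack.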